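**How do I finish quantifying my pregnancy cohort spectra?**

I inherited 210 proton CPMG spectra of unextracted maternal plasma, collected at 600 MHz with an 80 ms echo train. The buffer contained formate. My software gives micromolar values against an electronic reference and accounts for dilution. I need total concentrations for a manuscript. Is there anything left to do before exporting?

**Best answer:** Multiply each value by about 1 + 0.567 × that peak's excess linewidth in Hz, separately for every spectrum. Exporting directly would understate totals, because protein binding removes CPMG signal, up to a third for phenylalanine. With fast exchange, it broadens the peak correspondingly.

Run protein-free standards with matching buffer, temperature and apodization. Excess linewidth is the metabolite's half-height width increase over its standard, minus formate's increase, which accounts for shimming. An excess of 0.40 Hz gives a factor of 1.23. The empirical coefficient suits your settings, but cannot restore peaks that have disappeared.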